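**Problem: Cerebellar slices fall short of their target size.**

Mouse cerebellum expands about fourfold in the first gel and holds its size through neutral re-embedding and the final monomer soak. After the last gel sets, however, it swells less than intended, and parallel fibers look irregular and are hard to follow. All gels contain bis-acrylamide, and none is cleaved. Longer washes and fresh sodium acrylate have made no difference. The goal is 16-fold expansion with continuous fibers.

**Possible cause:** The networks may have bonded to each other. Half-reacted bis leaves vinyl groups fixed to each gel, beyond the reach of washing, and later chains grow through them.

**Fix:** Start with a new slice, because this treatment cannot undo existing bonds.

1. Once the first gel has expanded, agitate it gently in 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. Make this bath in pure water with no monomer, so the radicals consume the vinyls without building another network.
2. Remove initiator with water for 30 minutes at 37 °C, then 30 minutes at room temperature.
3. Label, re-expand and cast the neutral gel.
4. Repeat the bath and washes before introducing the final monomers, and check label brightness.

**Verify:** Other faults also limit swelling, and the gain from this step alone is uncertain. Keep a neighboring slice untreated, align images from before and after expansion, and assess size, deformation and fiber continuity. Only then consider using less cross-linker, which can leave gels too fragile.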